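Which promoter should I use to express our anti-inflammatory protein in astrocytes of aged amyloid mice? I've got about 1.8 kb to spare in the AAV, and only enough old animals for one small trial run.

I'd use GfaABC1D, the shortened human GFAP promoter. At about 700 bp, it fits comfortably, is well characterized in AAV, and tends to become more active in reactive astrocytes. That should favor expression around plaques, although it may also decline if your protein calms the gliosis.

If your 1.8 kb doesn't already allow for them, spend the remainder on WPRE (about 600 bp, or 250 for WPRE3) and a polyadenylation signal. Add a small tag if the protein tolerates one. The main weakness is neuronal leak, which varies with dose and cargo, so I'd also put four miR-124 target sites in the 3' UTR, costing roughly 100 bp.

The alternatives are less attractive here. Full-length gfa2 is too large at 2.2 kb, and short ALDH1L1 promoters have given inconsistent astrocyte specificity. A compact ubiquitous promoter such as CBh makes sense only if the protein is secreted and its cellular source doesn't matter.

For local delivery, I'd start with AAV5 at around 1e9 vg in 0.5 to 1 µl per hippocampal site. For brain-wide coverage, use intravenous PHP.eB at about 3e11 vg per mouse, provided the background is permissive, as C57BL/6J is.

Before using any old animals, test two doses in a few young mice, ideally including some of your amyloid line with early plaques. Use the actual construct, since a GFP-only version may label different cells. At three to four weeks, stain for your protein alongside SOX9 and NeuN, and measure it by ELISA. If it's secreted, use RNAscope to identify which cells actually make it. Neuronal expression would be a reason to lower the dose.

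Then take one dose into the aged trial. Repeat the cell-type check in those brains, especially with PHP.eB, which enters through endothelium that disease may alter. With local injection and a protein that stays in the cell, putting control vector in the opposite hemisphere saves animals, whereas a secreted protein needs separate controls. Judge the benefit with Iba1, CD68 and cytokines as well as GFAP, and sample away from the needle track, which causes gliosis of its own.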